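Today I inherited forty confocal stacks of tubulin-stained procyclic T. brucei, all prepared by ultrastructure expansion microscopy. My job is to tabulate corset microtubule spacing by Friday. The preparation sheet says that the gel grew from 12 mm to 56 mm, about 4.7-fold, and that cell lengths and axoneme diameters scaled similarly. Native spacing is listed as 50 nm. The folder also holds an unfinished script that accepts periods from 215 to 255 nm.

A quick run would fill my table with values from the wrong band. The corset period in such gels is about 300 nm, an apparent sixfold expansion, even when cell length and axonemes follow the gel. One structure cannot calibrate another. That figure has limited support across protocols, so I need my own measurement first.

I will take about ten flat patches near the coverslip and average only the planes containing the corset. In each two-dimensional Fourier transform, I will search perpendicular to the microtubules from about 190 to 470 nm, which is 0.8–2 times the predicted 235 nm. I will record the dominant band's edges as 1/frequency. Transforming that band back should restore the stripes, while transforming the remainder should largely lose them.

Only then will I reset the script around my measured mean, probably allowing about 240–380 nm to cover the patches. My table will give the expanded period, that period divided by 50 nm, and the gel factor. I won't label period divided by 4.7 as native spacing.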